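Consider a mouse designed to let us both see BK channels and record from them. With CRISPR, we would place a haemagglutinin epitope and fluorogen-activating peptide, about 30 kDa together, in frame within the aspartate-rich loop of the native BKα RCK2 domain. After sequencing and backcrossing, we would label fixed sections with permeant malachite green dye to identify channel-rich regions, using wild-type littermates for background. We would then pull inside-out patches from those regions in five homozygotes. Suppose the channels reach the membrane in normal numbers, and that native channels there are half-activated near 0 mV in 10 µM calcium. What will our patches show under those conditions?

The prediction depends on what the insertion site normally does. BK channels open through the combined action of voltage sensors and two high-affinity calcium sites per subunit, one in RCK1 and one in RCK2. The aspartate-rich loop of RCK2 is the second of these, the calcium bowl. Its side chains and backbone carbonyls wrap around a calcium ion in a precise geometry, close to the interface between subunits in the gating ring.

The main risk is therefore that the tag changes gating. A 30 kDa insert can be tolerated in a flexible linker, but here it would have to leave both calcium coordination and its coupling to the pore intact, which is unlikely. Even point substitutions in this loop can largely disable it, and in homozygotes all four subunits carry the insertion. The bowl supplies roughly half of the high-affinity calcium response and is substantially occupied at 10 µM, so its loss should far exceed ordinary variation between patches. Correct sequence, bright labelling and normal surface numbers would not reveal this defect.

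The patches should show large-conductance, voltage-dependent potassium channels in normal numbers, but with activation shifted to more positive voltages. As a rough estimate, half-activation in 10 µM calcium will lie around +40 to +80 mV, with low open probability at 0 mV. Some calcium sensitivity should remain through RCK1, and strong depolarisation should still open the channels. Comparing tagged and wild-type conductance-voltage curves in nominally zero and 10 µM calcium should reveal a smaller calcium-induced shift. For a mouse that reports native behaviour, the tag should be moved, for example to the flexible RCK1–RCK2 linker or a terminus, and its gating checked in cultured cells before the line is made.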